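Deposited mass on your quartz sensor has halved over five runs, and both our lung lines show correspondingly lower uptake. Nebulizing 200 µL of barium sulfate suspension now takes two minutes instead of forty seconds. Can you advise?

The nebulizer mesh is most likely clogging with barium sulfate. The threefold longer run points to the aerosol generator, and the matching drop in uptake suggests that the sensor is reporting a real loss of dose. A partly blocked mesh holds particles back, and a slower run gives this dense material more time to settle in the reservoir.

The quickest test is to rinse the head and time 200 µL of particle-free dilute saline, comparing it with a spare head if you have one. Then work through these causes in order.

1. If saline is also slow, clean the mesh. Soak it in warm water with mild detergent for about 15 minutes, rinse both faces, and nebulize a few millilitres of dilute saline. Barium sulfate is practically insoluble, so vinegar or dilute acid won't help much. Don't touch the mesh, and only sonicate it if the manufacturer allows.

2. If saline runs normally, suspect an aggregated suspension. Prepare a fresh batch, sonicate it by your usual protocol, check its size by DLS and vortex just before loading. If it still runs slowly, halve the concentration and nebulize twice. Check that the diluent hasn't changed, too, since some heads run poorly on pure water. About 1% of physiological saline strength usually helps, but needs a blank for the salt mass.

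3. If saline stays slow after cleaning, the head may be worn or its contacts corroded. Replace it, and if a new head is also slow, try another cable and controller.

Before exposing more cells, confirm in three cell-free runs that the time is back near forty seconds and the dry mass is within about 15% of its original value. From then on, flush immediately after every run and clean whenever the time rises by about a quarter. Your five runs may still be usable if you express uptake against each run's measured deposit, but repeat any that needed matched doses.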